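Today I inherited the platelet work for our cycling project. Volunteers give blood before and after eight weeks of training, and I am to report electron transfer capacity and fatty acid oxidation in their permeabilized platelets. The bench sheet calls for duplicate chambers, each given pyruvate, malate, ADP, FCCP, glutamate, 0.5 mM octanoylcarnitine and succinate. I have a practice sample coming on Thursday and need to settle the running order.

Duplicates would share the same weakness. The sheet puts octanoylcarnitine into platelets already uncoupled on NADH-linked fuels, exactly where it can slow respiration. Both chambers could agree nicely and both read too low.

I will reassign them. The left gets the listed sequence minus octanoylcarnitine, with FCCP titrated afresh after succinate. That plateau, less the antimycin-resistant rate, will be my electron transfer capacity.

The right gets ADP and just 0.1 mM malate, with no FCCP. Once I have that reading, I will add octanoylcarnitine, follow it with cytochrome c, and subtract the first reading from the new plateau. This gives fatty acid oxidation, which the original late injection could never isolate with other fuels already driving respiration.

How much would the old order cost me? There are only illustrative traces to go on, so Thursday's sample will be my check. I will inject octanoylcarnitine into one uncoupled chamber and vehicle into the other, then compare 1 − (after/before), reading close to each injection and removing the antimycin-resistant rate first.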